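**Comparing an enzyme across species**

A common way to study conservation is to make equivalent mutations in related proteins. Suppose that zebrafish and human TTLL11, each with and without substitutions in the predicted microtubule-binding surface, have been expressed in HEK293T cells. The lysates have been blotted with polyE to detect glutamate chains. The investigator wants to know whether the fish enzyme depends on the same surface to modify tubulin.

An antibody against a modification does not identify the protein that bears it. In HEK293T cells expressing TTLL11, the tubulin region can contain three polyE bands: α-tubulin, an unidentified substrate beneath it, and then β-tubulin. Mutations that weaken microtubule binding reduce the tubulin signals but spare the middle one.

Measuring all three together therefore understates the defect. If a constant middle band makes up a fraction f of wild-type signal, relative activity r appears as f + (1 − f)r. Were f one half, a complete loss would look like a halving. Mistaking the middle band for β could conceal the loss entirely, making a conserved surface seem unnecessary. Negative controls offer no correction, since the extra signal requires active enzyme.

Begin with both wild types, their mutants, empty vector and two human controls, inactive E441G and binding-defective I594W. Establish a linear load by diluting wild-type lysate. Separate the samples on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS suited to resolving tubulins, such as Sigma L5750. The running buffer is 50 mM Tris, 384 mM glycine and 0.1% SDS, and 150 V for 80 minutes is a starting point.

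The essential step is to overlay polyE with antibodies specific for α and β, preferably on one membrane. Measure each band separately, reducing the load or extending the run if they merge. I594W should retain the middle band as its tubulin signal falls. If it does not, reconsider the assignments.

Because α is mostly tyrosinated and poorly modified in this host, define R as β polyE divided by total tubulin. At comparable expression, calculate (R_mutant − R_empty)/(R_wild-type − R_empty) against each species' own wild type, and report the middle band separately.

Support for this pattern is qualitative and comes from overexpression. Determine the fish enzyme's pattern from its own lanes, and confirm conclusions about conservation with purified enzyme and microtubules.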